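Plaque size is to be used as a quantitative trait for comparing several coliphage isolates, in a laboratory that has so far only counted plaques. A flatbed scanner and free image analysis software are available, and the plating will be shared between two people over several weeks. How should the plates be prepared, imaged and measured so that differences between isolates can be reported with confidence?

Plate every isolate on every day, with both people plating the full set, so that day and operator cannot masquerade as isolate differences. Aim for three plates per isolate on each of at least four days, using fresh host cultures.

- Use one batch of medium, with 25 mL base agar and 4 mL of 0.3% top agar left to set level for 30 minutes. Standardise plate age and drying, since moisture affects size.
- Use ordinary agar, since agarose or a higher percentage sets firmer and can shrink plaques and lower counts. Phages differ, so pilot 0.2, 0.3 and 0.5%, then fix one recipe for all isolates that sets reliably, keeps plaques separate and gives counts that no longer rise with softening.
- Add 100 µL of host at a fixed OD, and preadsorb for ten minutes, because late adsorption produces small plaques. Aim for 20 to 50 plaques per plate.
- Incubate unstacked at 37 °C for a fixed time and scan immediately. Choose the time in the pilot, as T7-like plaques may need only four to six hours.
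- Scan coded plates with lids off at 600 to 1200 dpi, using transmitted light or a black background. Disable automatic corrections and save TIFFs.
- In Fiji, calibrate against a scanned ruler, apply one thresholding macro and use Analyze Particles. Exclude merged and edge plaques, treat halos separately, and check about 30 plaques by hand.

Convert areas to equivalent diameters and analyse plate means, with isolate and operator as fixed effects and day and isolate-by-day as random effects. Report differences with 95% confidence intervals, remembering that plaques on one plate are not independent replicates.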